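Few colonies, so few living bacteria? That inference can fail with Pseudomonas aeruginosa. It normally resists triclosan, but after brief handling in buffered saline, many viable cells fail to grow on rich agar containing it. We don't know the mechanism. What you should notice is that a condition can end while its effect carries on into the assay.

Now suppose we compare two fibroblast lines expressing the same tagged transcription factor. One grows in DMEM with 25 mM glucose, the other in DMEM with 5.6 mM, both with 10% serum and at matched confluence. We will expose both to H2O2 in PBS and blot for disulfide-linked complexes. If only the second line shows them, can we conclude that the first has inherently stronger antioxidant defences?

Our shared peroxide treatment is like the shared agar, and our growth media are like the earlier handling. Limited evidence from p53 in HEK293T cells says that high glucose hides such complexes, probably by supplying NADPH for their reduction. I would suspect the same here, in which case we'd be crediting the cell line with an effect of its diet.

Don't borrow the bacterial timescale, however. A brief stay in buffer changes those bacteria, but it doesn't rescue the p53 signal. Grow each line in both media, trying overnight and several days of adaptation, and treat them in those media, with untreated controls. If glucose is responsible, the bands should follow the medium. Withhold your conclusion until you have compared both lines grown and treated at 5.6 mM.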